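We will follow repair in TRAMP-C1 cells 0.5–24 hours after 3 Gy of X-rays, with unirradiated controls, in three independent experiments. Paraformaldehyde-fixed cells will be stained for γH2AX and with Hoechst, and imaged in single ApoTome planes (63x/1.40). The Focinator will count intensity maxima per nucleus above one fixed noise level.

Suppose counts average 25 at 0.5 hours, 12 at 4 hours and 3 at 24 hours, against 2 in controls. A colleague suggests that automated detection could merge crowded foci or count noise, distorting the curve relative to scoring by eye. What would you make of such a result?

I first ask whether counting errors would be the same at every time point. Merging would not be, because it mostly affects the crowded early nuclei, so it won't cancel when I normalise to the peak. How crowded are they, though? A nuclear section of roughly 100–150 µm² holding 25 foci gives a typical spacing of around 2 µm, against foci roughly 0.5 µm across and a resolution near 0.25 µm. A few will overlap, but maxima detection can separate touching foci if there is a dip between them, and a human scorer would also miss unresolved pairs.

After subtracting controls, I have 23, 10 and 1 excess foci, so about 43% remain at 4 hours and 4% at 24 hours. Even if the early count missed a fifth of the foci, its true value would be about 31, and those figures would become about 34% and 3%. The interpretation would be the same.

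What about noise? Controls average only 2, including real endogenous foci, so false counts must be few under that background. Irradiated nuclei could have more diffuse staining, but it would have to generate many false peaks to explain a count of 25, which is plausible for a single plane after 3 Gy. With staining and exposure held constant, I see little reason to suspect that. Overlaying detected maxima on a few early and late images would be a sufficient check.

I would read this as a credible repair curve, with strong induction, a little over half of the excess foci resolved by 4 hours, and a return close to baseline by 24 hours. Scoring by eye might shift the counts somewhat but should give the same shape. I would report foci per nuclear section, since these are not total breaks per cell, and would not claim residual damage from 3 versus 2 unless the independent experiments support it.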